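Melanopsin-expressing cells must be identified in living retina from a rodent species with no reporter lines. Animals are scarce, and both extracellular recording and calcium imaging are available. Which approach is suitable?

I would use multielectrode array recording under synaptic blockade. It needs no labeling, works in darkness, and should transfer to a new species with little optimization. Calcium dyes load poorly through the adult inner limiting membrane, and the excitation light itself activates melanopsin.

Dark-adapt the animal, dissect under infrared, and cut each retina into several pieces. Mount them ganglion cells down in carbogenated Ames' medium at 32 to 34 °C. Block rod and cone signaling with about 100 µM L-AP4, 40 µM DNQX and 50 µM D-AP5, and confirm that fast responses disappear. Then give 30 to 60 s steps of 480 nm light at 12 to 15 log photons/cm²/s, five minutes apart. Look for delayed, sustained firing that outlasts the light, with much greater sensitivity to blue than red. This favors strongly expressing cells, so treat counts as a minimum.

Imaging is better if you need to locate individual somata for patching or filling. In that case, electroporate the indicator and use the same blockers, with brief, infrequent exposures.

Rehearse on mice or rats first, and fix the recorded pieces for melanopsin staining, testing the antibody on an offcut because it may not recognize your species.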